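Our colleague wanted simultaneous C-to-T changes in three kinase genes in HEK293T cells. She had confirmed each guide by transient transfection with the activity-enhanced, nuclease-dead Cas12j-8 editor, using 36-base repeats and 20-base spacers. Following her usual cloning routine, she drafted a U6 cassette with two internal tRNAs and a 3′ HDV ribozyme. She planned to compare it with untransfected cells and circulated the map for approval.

The main revision is to remove the tRNAs and ribozyme from the first build. Including them is understandable, because disabling RuvC stops Cas12j from processing arrays in vitro. That defect is a poor predictor of editing in HEK293T cells, where a bare three-guide array can perform roughly as well as individual guides. Her design might work, but probably carries unnecessary parts.

She should follow U6 with her three validated repeat-spacer units and a terminator. This takes about 3 × 56 + 7 = 175 bases before cloning ends. The tRNAs alone would add around 140.

Untransfected cells reveal background but cannot show whether combining guides costs efficiency. Since bare arrays have only narrow support so far, she also needs each guide alone and a three-plasmid mixture, with editor and total guide DNA fixed.

Agreement with the mixture within replicate variation means the design is finished. If only the array lags, she can try another spacer order, a terminal repeat or a 3′ ribozyme, followed by internal processing elements. None is a proven remedy.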